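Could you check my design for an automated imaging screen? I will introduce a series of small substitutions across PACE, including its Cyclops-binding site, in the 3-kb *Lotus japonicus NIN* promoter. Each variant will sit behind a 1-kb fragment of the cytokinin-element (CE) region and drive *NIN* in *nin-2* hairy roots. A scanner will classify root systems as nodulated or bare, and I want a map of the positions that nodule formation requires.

Change the CE fragment before making the variants. The 1-kb version rescues *nin-2*, but mutating PACE or just its Cyclops-binding site then appears to abolish nodules, an impression based on images without total counts. With 5 kb of CE, PACE mutants still form nodules. Your scanner could therefore accurately map a requirement that belongs only to the trimmed construct. Score total nodules separately from infected ones, using fluorescent rhizobia. Build the whole series on the 5-kb region: the 472-bp core with 2,399 bp upstream and 2,231 bp downstream.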